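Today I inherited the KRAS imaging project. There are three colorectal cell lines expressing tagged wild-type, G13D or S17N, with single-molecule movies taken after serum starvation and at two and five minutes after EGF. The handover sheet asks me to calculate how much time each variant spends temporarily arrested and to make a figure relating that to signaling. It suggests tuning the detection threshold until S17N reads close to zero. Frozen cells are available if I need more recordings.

I should not tune anything against S17N. Arrest reflects attachment to a slow partner, and although S17N binds effectors poorly, it holds its exchange factor tightly. After EGF, SOS1 can be arrested roughly twice as much as BRAF. S17N could therefore top my chart, and forcing it to zero would erase real events everywhere.

Starved wild-type will be my baseline. I will start with tracks of at least ten frames and require five frames within a 50 nm radius, once I have confirmed 33 ms frames and adequate localization precision. Then I will divide arrested time by tracked time at each time point.

I also need SOS1 and BRAF movies under identical stimulation. Those let me estimate Σ pᵢfᵢ, weighting each state's arrested fraction by the share of time KRAS spends in it.

Published findings are mixed, so I must check our cells. High S17N arrest with little GTP loading and clear SOS1 colocalization would point upstream. I will name SOS1 as the cause only if depleting it lowers arrest.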